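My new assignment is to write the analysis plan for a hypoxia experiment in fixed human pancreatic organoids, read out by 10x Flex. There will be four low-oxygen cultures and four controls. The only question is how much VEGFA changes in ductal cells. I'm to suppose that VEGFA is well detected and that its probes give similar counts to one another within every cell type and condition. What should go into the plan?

The thing I watch for with Flex in these cultures is a gene total that comes almost entirely from one probe. The default matrix conceals that, and I could mistake a single probe's behavior for agreement among several. If the probes gave conflicting fold changes, I would need another assay. I would also need one to claim that VEGFA was more abundant than some other gene.

Here, though, the probes match one another in each cell type under both oxygen levels. None dominates, and they must rise or fall together. I'm also following just one gene across conditions.

Would filtering add anything? No probe would fall below 20% of the best probe's mean, so all would stay. Averaging would merely divide the VEGFA sum by the number of probes, and that divisor cancels between hypoxia and control. It would also turn my integers into fractions.

I'll therefore take the default gene counts, pool ductal cells within each culture, and fit the usual count model with library-size normalization. I'll report that fold change with its confidence interval.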